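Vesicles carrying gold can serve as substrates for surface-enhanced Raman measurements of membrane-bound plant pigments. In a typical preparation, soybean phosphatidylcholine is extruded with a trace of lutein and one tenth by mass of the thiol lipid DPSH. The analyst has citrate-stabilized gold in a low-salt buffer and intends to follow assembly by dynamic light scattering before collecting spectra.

Give the vesicles a positive charge before they meet the gold. Thiols alone are unreliable because the phosphate of DPSH makes the bilayer negative, turning citrate particles away before they can bond. Start by replacing phosphatidylcholine with cationic DOTAP to a quarter of total lipid mass. Check that the zeta potential is above zero, then stir the vesicles into the colloid for two hours. Attachment should increase the Z-average by a few tens of nanometres and leave one narrow population. A decrease, accompanied by a gold-sized peak, indicates that particles remain free.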